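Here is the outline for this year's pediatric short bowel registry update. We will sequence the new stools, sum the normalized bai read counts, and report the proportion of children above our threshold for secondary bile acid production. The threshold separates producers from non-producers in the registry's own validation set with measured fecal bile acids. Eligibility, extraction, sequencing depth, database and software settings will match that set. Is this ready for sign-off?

The validation set contains non-producers from this very registry, and the threshold separates them from producers. That is the evidence a summed bai score needs.

Pooling genes causes trouble when their detection is simply assumed to mean production. Stool reads from children with short bowel syndrome nearly always yield baiA, baiB, baiCD, baiF and baiH, however little secondary bile acid is present, so an unchecked score can put non-producers in the wrong group. Here, whatever those genes contribute was already part of the scores when the threshold was validated. It makes no difference to this update whether such reads come from related enzymes or from scarce carriers.

Since the population and the pipeline both match the validation, I see no reason to rebuild the call around a single gene. Apply the routine depth and contamination checks, record the database version, and give the proportion with its confidence interval. The plan is approved as written, so go ahead with the summed score.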